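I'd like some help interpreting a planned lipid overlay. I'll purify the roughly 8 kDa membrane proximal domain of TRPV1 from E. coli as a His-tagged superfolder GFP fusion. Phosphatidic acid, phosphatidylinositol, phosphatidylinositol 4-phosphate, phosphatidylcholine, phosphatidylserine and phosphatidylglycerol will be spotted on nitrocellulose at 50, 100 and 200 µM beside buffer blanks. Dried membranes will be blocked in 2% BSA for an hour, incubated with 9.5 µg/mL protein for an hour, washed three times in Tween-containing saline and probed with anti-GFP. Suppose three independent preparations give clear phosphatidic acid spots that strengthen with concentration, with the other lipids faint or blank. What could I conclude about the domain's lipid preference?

The straightforward reading is that the domain prefers phosphatidic acid among these six lipids. The signal rises with the amount spotted, repeats across independent preparations and is weak or absent with the other lipids.

Since GFP makes up about three quarters of the fusion and is what your antibody detects, it is reasonable to ask whether the tag is doing the binding. To explain this result, it would have to select phosphatidic acid and stay bound through three detergent washes. That is unlikely. Superfolder GFP is a very soluble protein with a net negative charge near neutral pH, and GFP is a standard partner for lipid probes because it has little lipid affinity of its own. Your fusion is also at only about 0.26 µM, on a blocked membrane. General stickiness should mark several lipids, while simple charge attraction through the His tag should also pick out phosphatidylinositol 4-phosphate, phosphatidylserine or phosphatidylglycerol. A strip probed with His-tagged GFP alone is the usual accompanying control, and I would expect it to be essentially blank.

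The straightforward reading therefore holds. You can conclude that the TRPV1 membrane proximal domain binds phosphatidic acid preferentially in this overlay. Its weak response to the other anionic lipids suggests that it favours something about the small, exposed phosphate headgroup beyond negative charge alone. The result is a qualitative preference, and liposome binding would be the next step for measuring affinity in a bilayer.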